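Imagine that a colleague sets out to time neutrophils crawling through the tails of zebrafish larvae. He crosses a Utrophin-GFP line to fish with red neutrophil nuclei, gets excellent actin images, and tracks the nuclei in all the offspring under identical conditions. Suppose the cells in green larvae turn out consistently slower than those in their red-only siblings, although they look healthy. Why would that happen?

The sibling comparison would point to the reporter line, and excellent images would not clear it. A similar effect is known in Drosophila pupal fat body cells, where Utrophin-GFP can label actin well and still slow migration. There it can also produce a dense, unusually stable meshwork and circular actin structures deeper in the cell.

The reason for that slowing is unsettled. Stabilized actin may explain it, but so might the line's expression level, insertion site or genetic background. He should not claim that stabilization is the cause in his fish.

If he needs live actin, LifeAct-GFP is the first replacement to try, because it can label the fly cells without detectably changing speed. It perturbs actin in some systems, so he must repeat the sibling comparison, using one mean nuclear speed per larva. He should accept it only if the confidence interval for the difference excludes a bias that matters, adding larvae if the interval is too wide. Meanwhile, he should report speeds from the red-only fish.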